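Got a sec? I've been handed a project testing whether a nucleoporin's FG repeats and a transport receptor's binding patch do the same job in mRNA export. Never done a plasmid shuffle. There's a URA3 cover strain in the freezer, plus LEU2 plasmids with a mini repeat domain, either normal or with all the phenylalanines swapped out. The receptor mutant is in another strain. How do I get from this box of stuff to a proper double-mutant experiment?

First confirm that the cover strain has the nucleoporin deleted and that the LEU2 plasmids encode the rest of the protein. Cross in the receptor mutation, dissect tetrads, and keep Ura+ Leu- deletion spores with each receptor allele.

Transform both with mini normal, mini mutant, empty vector and a full-length wild-type plasmid, which is worth getting because shortening the repeats may itself cause an interaction. Select without leucine, grow three transformants each overnight with uracil, then spot dilutions on 1 g/l 5-FOA, which kills cells retaining URA3. Allow three to five days at 25 to 30 °C. Empty vector should die if the gene is essential.

Confirm survivors are Ura-, then compare growth and oligo(dT) FISH. A double no worse than the singles suggests one shared contact, while synergy suggests overlapping roles or two partial defects. The mini domain is itself a third mutation and might contribute, so repeat the comparison with the phenylalanines swapped in a full-length domain before concluding that the jobs differ.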